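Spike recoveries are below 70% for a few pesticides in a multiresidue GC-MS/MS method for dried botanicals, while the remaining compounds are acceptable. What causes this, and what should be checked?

The likeliest cause is compound-specific loss during extraction or cleanup. To locate it, spike blank matrix before extraction, before cleanup and just before injection, then compare responses. The step across which the response falls is responsible.

Which compounds fail is also a good guide:

- Graphitized carbon retains planar compounds such as hexachlorobenzene and chlorothalonil. Use less carbon or add toluene.
- Base-sensitive compounds such as captan, folpet and dicofol degrade after PSA cleanup. Use buffered extraction and promptly add 10 µL of 5% formic acid in acetonitrile per mL of extract.
- Very polar or lipophilic compounds may extract incompletely. Soak 2 g of sample in 10 mL of water for 30 minutes, and shake longer with the acetonitrile.
- Volatiles such as dichlorvos are lost on evaporation. Stay below about 35 °C and never go to dryness.

If even the final spike reads low against solvent standards, suspect calibration mismatch or inlet breakdown. Replace the liner and use matrix-matched standards, since analyte protectants do not always equalize response.

Confirm the fix with five replicates at two levels. If recovery stays low, SANTE guidance can accept values down to 30% with an RSD of 20% or less, with justification and recovery correction, although pharmacopoeial criteria may be tighter. Persistently troublesome polar or labile compounds often suit LC-MS/MS better.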